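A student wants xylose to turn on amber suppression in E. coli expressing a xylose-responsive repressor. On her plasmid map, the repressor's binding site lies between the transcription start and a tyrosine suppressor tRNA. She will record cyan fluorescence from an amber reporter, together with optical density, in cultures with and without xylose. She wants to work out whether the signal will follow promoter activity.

Fluorescence requires readthrough, and readthrough requires mature tRNA. Roughly, the supply of working suppressor equals the transcription rate multiplied by the fraction of transcripts that mature correctly.

Xylose raises the first factor. The second depends on the transcript, which here starts with operator RNA. Assuming that RNase P removes it amounts to assuming that this fraction is high. If it is near zero, both cultures stay dark however well the promoter responds.

The operator must therefore remain in the DNA, for repression, yet leave the RNA. A hammerhead ribozyme placed after it achieves both. Since everything downstream of the cut stays attached, cleavage must fall immediately before the tRNA's first nucleotide, with no spacer. That requires a ribozyme 5′ arm complementary to the tRNA's first several bases. A processable trailer and terminator complete the transcript.

How widely this failure occurs is unknown, and a native leader is an untested remedy. She should compare active, inactive and no-ribozyme constructs in both media, with a constitutive suppressor confirming that the reporter can light up.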